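How much of a result was there before the experiment began?

A protein made in E. coli is usually taken to be free of phosphate. Yet it can arrive with some attached, probably by the bacterium. A gel that separates phosphorylated forms shows old and new phosphate alike, so the kinase under test gets too much credit.

A cricket colony used as the normal reference for gene editing can already carry a deletion in the clock gene period. Controls with two deleted copies behave like knockouts, so the edit gets too little credit.

In both cases, an unexamined property of the stock is counted as an outcome of the experiment.

**Exercise**

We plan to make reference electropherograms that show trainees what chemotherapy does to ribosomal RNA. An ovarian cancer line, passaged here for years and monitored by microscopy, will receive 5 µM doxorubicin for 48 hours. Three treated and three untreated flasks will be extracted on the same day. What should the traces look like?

**Solution**

One long-kept stock is standing in for normal cells. Whatever it has acquired will appear in every replicate and pass for typical behaviour. The line corresponds to the protein batch or the colony, and its hidden extra could be Mycoplasma, which routine microscopy misses.

The direction of the error has to be learned from observation. Clean treated cells typically give diffuse fragments between the 28S and 18S peaks and below 18S. Infected cells can give a few sharp bands, even while untreated controls look intact. Trainees could thus learn an effect of infection as the standard and reject the real response as bad handling.

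Expect a smear, and treat sharp bands as a reason to test for Mycoplasma before explaining them. Run PCR on the cultures actually used. Unlike a deletion, an infection can be cured, so if they are positive, remake the traces with clean cells or with cured and retested ones. Include a series spanning 1–10 µM and 24–72 hours, and look for smearing that grows with exposure beside intact controls.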